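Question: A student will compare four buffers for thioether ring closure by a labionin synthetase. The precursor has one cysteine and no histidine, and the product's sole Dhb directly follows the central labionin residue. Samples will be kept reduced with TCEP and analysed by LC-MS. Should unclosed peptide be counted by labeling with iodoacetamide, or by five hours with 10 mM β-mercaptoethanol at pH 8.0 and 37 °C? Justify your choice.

Model answer: Disulfide formation could hide unclosed peptide from iodoacetamide, but the samples are kept reduced.

A label for starting material must ignore the product, and here the very step being measured places a potentially reactive group under constraint. That can raise its reactivity, probably by shifting its geometry toward that of the adduct. β-Mercaptoethanol could thus label dehydroalanine in unclosed molecules and Dhb in closed ones. Closure would be underestimated, and even the best buffer might appear to fail.

The student should use iodoacetamide. Although its quaternary carbon looks protective, labionin can turn the adjacent Dhb into a good thiol acceptor. Judging from the one scaffold for which this is known, over 70% of correct product could be labeled in five hours. Count peptide gaining 57.02 Da from iodoacetamide as unclosed, and confirm closure in the unlabeled fraction by suppressed fragmentation within the ring.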